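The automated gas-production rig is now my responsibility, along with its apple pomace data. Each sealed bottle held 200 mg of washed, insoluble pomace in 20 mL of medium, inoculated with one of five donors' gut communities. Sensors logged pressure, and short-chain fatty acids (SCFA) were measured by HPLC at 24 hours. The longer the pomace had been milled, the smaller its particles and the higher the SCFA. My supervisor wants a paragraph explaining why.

It is tempting to write that milling exposes more food. Yet it also fills each bottle with more numerous, smaller particles, and those can matter without being eaten. Fine inert beads tend to give the most SCFA, coarse beads less, and no beads the least. The increase is modest, but it can survive 24 hours in 5% glucose. Neither my pressure traces nor a pomace-free blank can separate it from nutrition.

The next run needs two sets of bottles. One repeats each pomace grade at 200 mg in 20 mL of minimal medium with 0.05% glucose, along with a blank. The other holds washed glass beads of corresponding diameters, at 0, 0.2, 1 and 5 g per bottle.

Above all, I have to feed that second set. In trace sugar, the bead cultures would barely ferment, and I might wrongly decide that particles do nothing. Bead bottles and their particle-free partners will get 5% glucose, with a parallel series tuned to yield about as much SCFA as pomace.

Both sets get a 1% inoculum from the same five overnight cultures, followed by 24 anaerobic hours at 37°C. Then I'll fit SCFA ~ bead size + bead mass + (1 | donor), so that donor variation doesn't bury a small response.

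If heavier loads and smaller diameters give more acid, I still have to consider alkali leaching from the glass. That means measuring pH in sterile and live bottles and trying a second bead material.

Finally, I'll calculate bead area as 6 × mass / (density × diameter) and compare fine-minus-coarse gaps where bead and pomace areas are similar. Different shapes, surfaces and carbon supplies make this approximate, and the 5 g result cannot simply be subtracted from the pomace result.

The yield, area and leaching precautions are untested, the mechanism is unsettled, and experience elsewhere is mixed. My paragraph will wait until I've checked on this rig.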